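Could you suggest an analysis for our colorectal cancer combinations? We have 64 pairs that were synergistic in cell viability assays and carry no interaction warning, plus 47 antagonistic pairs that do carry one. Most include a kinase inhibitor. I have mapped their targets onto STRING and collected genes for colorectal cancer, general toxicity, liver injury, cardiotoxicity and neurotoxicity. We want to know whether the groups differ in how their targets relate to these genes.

The standard choice is separation, s = d_AB − (d_AA + d_BB)/2, built from mean nearest-neighbor path lengths between and within sets. Its flaw is that closeness to toxicity genes does not indicate risk. Your synergistic pairs will probably be closer to both the cancer genes and the toxicity genes, making them look more dangerous.

Use propagation followed by enrichment to pull those signals apart.

First, restrict STRING to scores above 400 and seed each combination with all its targets. Iterate p ← 0.5Wp + 0.5p₀ to convergence, where W is the normalized adjacency matrix and p₀ divides probability evenly among seeds.

Next, order the non-seed genes by probability. Draw a line between the curve's endpoints, find the point farthest from it, and retain the genes above that elbow. Run positive-tailed, preranked enrichment on them against each disease or toxicity set containing 5–500 genes, saving the normalized enrichment scores.

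Then compare your groups with rank-sum tests, looking both ways. Cancer enrichment should be higher in the synergistic group, while general toxicity and liver injury should be higher in the flagged group. Cardiotoxicity and neurotoxicity may remain inverted, so see how many of their genes are also cancer genes.

If you want a classifier, use training folds to choose sets with the expected difference and thresholds giving the best balanced accuracy. A disease set contributes +1 above threshold and −1 below, and a toxicity set does the reverse. Take each category's mean and then the mean of both, calling positive pairs effective. Check specificity on withheld colorectal pairs, as it may be poor.

Target number or centrality might explain the raw distances, but this is untested. Unrelated gene sets and random targets matched for number and degree will let you check. Finally, your groups differ in both synergy and warnings, so you cannot attribute a difference to safety alone.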